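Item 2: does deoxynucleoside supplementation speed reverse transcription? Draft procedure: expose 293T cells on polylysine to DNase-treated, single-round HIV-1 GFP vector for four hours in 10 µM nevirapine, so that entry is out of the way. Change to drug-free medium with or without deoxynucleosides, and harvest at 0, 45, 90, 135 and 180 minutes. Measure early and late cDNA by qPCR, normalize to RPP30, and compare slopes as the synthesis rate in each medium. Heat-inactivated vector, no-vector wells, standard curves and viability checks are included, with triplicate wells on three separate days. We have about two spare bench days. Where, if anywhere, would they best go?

DNase treatment and heat-inactivated vector address plasmid carryover, while polylysine, RPP30 and viability checks cover cell loss. Triplicates on three days should describe variability adequately. All of these could look satisfactory, however, without showing that the slopes measure DNA synthesis.

That interpretation requires reverse transcription to resume promptly at the medium change. Nevirapine is reversible, but 10 µM is roughly a hundred times its inhibitory concentration in culture, and the draft specifies only a change of medium. Even 1% carryover leaves about 100 nM, before counting drug released from the cells. Complexes held for four hours may also restart unevenly or lose competence. Over a three-hour window, cDNA accumulation could then mainly reflect recovery from inhibition. Extra nucleotides would not displace a noncompetitive inhibitor, so both media could give reproducible, similar slopes even if supplementation speeds uninhibited synthesis. None of the listed controls contains active vector that has never met the drug.

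The early amplicon cannot settle this, because short products can accumulate despite nevirapine and may already be abundant at time zero. Another possibility is that dividing 293T cells have enough dNTPs to make supplementation ineffective. That would be a legitimate answer for these cells, but it is credible only if release from the block is not limiting.

The two spare days are best spent testing that release before the main experiment. In unsupplemented medium, compare the nevirapine block followed by several washes against a drug-free infection synchronized by cold binding and warming. Follow late cDNA at the planned times, extending to about eight hours with one overnight point. Having already completed entry, the released vector should produce late cDNA at least as soon as the drug-free vector and reach a broadly similar yield. If it does, keep the block with those washes and place the harvests across the observed rise. If it lags or stays low, drop nevirapine and compare the media after cold synchronization, using the delay between early and late products as the measure of speed.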